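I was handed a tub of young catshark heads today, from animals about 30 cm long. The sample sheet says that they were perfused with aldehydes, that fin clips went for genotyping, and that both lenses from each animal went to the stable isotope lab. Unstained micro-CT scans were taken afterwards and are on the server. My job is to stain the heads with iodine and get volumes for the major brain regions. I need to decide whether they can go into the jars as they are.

What could spoil these images? My usual worry with a fish head is the lenses. They load up with iodine, harden the beam and can shade the brain nearby, by an amount that hasn't been pinned down. Ordinarily I would free them through little cuts at the rim of the cornea before staining, leaving the cups behind.

But these lenses are already at the isotope lab. The objects that would cast those shadows are gone, and cutting away more eye would only risk pulling on the optic nerves. The heads can go in as they are. I won't open the braincases either, since iodine will work its way in from the skin, nostrils, mouth and neck.

I'll use 300 mL per head of 1% iodine and 2% potassium iodide (w/v) in water, on a stirrer at room temperature. I'll swap the solution every second day and pencil in ten days.

That timing is only a starting guess, so one head goes first. At every swap I'll scan it, plus air and water, without altering the settings. Each grey value g becomes HU = 1000 × (g − g_water)/(g_water − g_air). Then I'll register the volume to the one on the server and give the orbits a routine look for streaks.

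Next I need profiles through the olfactory bulbs, telencephalon, cerebellum and medulla. I must steer around the ventricles, or I could mistake a cavity for an unstained core. Myelination can shape the curves too. I'll plot edge slope, mean brain-minus-cavity difference and the brain's interquartile range against time. When the last region has distinct borders, good contrast and a range that has turned downward, I'm done. The front may be somewhat overstained by then.

Alongside the volumes, I'll list shrinkage for each region as 100 × (initial width − final width)/initial width, so nobody takes them for sizes in life.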